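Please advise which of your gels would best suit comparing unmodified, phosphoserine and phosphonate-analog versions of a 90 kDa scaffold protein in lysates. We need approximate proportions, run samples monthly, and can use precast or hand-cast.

I'd use a hand-cast 6% neutral Bis-Tris gel with 25 µM Phos-tag acrylamide and 50 µM zinc chloride, followed by a Western blot. The low percentage suits a 90 kDa protein, and zinc usually resolves better than manganese. I don't supply gels myself, but Fujifilm Wako sells the reagent and precast SuperSep Phos-tag gels. Their 7.5% precast is the convenient alternative for monthly runs, although you can't adjust the Phos-tag concentration.

On the first attempt, compare 25 and 50 µM Phos-tag, keeping zinc at twice that concentration. Load 10 to 20 µg of lysate per lane and run in MOPS-SDS buffer with 5 mM fresh sodium bisulfite at about 30 mA per gel. If the unmodified and phosphoserine bands stay crowded near the top, run longer or drop to 5% acrylamide.

The CH2 phosphonate analog can run far above both, and a run long enough to separate those two can blur its band, so you underestimate it. If it smears, measure it on a shorter run, letting the other two co-migrate, and resolve them on a second, longer gel. The spacing may differ with your protein and gel chemistry, so try both run lengths at first.

Lyse without EDTA or phosphate buffer, include phosphatase inhibitors, and match the salt across samples. TCA precipitation usually cures wavy lanes. Before blotting, soak the gel three times for 10 minutes in transfer buffer with 10 mM EDTA, then once without, because phosphorylated proteins otherwise transfer poorly. Wet transfer to PVDF works best. Blot the whole resolving gel to catch any high band.

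Run the three versions in separate lanes to establish where each migrates. Include lambda phosphatase treatments of aliquots prepared without inhibitors. The phosphoserine band should collapse while the analog stays shifted, and any change in the unmodified version reveals phosphorylation at other sites. Use that version as your position reference, as prestained markers are unreliable on these gels.

For proportions, probe with an antibody against a tag or an epitope away from the site, and divide each band by the total for its lane. Fluorescent detection and a twofold dilution series help keep this linear. If your site gives no useful shift, targeted mass spectrometry is the fallback.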